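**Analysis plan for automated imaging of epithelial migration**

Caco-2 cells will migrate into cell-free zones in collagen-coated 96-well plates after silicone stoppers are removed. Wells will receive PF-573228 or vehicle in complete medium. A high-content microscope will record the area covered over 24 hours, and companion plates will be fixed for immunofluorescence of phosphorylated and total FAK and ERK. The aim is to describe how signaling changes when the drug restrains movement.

We will fix plates at one and 24 hours. For each kinase, well-level phospho/total intensity will be divided by the same plate's vehicle value. Tests across independent experiments will be two-sided.

Reduced FAK-pY397 will define successful inhibition, and high phospho-ERK will not disqualify a well. Testing only for suppression could miss the response, since Caco-2 phospho-ERK can surpass baseline within an hour and stay raised for a day despite diminished FAK phosphorylation and motility. Because other systems show decreased or unaltered phospho-ERK, we will determine its direction separately at each time.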